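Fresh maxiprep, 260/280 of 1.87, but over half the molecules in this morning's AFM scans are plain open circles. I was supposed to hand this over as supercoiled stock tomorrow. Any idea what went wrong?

The prep may be fine, so run a gel before remaking it. Open circles mean either nicking or supercoiled molecules loosening on the mica, and 260/280 tells you about neither. Run about 200 ng on 0.8% agarose without stain, beside a linearized sample and a trusted supercoiled prep, then stain afterwards.

If the fast supercoiled band dominates, at roughly 80 to 90%, hand it over with the gel image. Low-salt deposition with magnesium can remove most crossings from an intact supercoiled plasmid, so it looks nicked. Nickel instead of magnesium, APS mica or polyornithine preserves the shape better.

If the slow band dominates, it's probably nicked. The likeliest causes are nuclease carryover, especially from an endA-positive host such as HB101 or BL21, and harsh lysis or handling. Incubate an aliquot in magnesium-containing buffer at 37 °C for an hour and run it on the same gel. Further loss of supercoiled DNA points to nuclease.

Start an overnight culture today as insurance, ideally in DH5α or TOP10. For the repeat, keep lysis under five minutes, mix by inversion, avoid overloading the column, do every wash and dissolve gently in TE at pH 8.

If they only need a few micrograms, you could instead extract the supercoiled band without UV exposure. Gyrase won't rescue nicked DNA, so for a large amount, warn them now that it may be late tomorrow.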